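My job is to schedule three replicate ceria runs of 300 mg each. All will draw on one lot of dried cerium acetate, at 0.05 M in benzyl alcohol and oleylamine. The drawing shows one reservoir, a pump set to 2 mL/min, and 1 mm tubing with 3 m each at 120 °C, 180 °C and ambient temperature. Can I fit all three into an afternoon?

Reagent variation is the usual anxiety with replicates, but a single lot takes care of the cerium source.

My timetable really rests on a slender tube staying unchanged while powder forms inside it. When a process leaves solids in its own flow path, each run inherits a worse apparatus, until nothing gets through. With one reservoir, I'd be pumping the ceria mixture alone, and that clogs hot tubing. I could spend the afternoon replacing coils, or mistake dwindling recovery for irreproducible chemistry.

So I'll amend the drawing first. Water goes in at 1.5 mL/min through an unheated tee, and I want it to boil. That keeps this synthesis flowing, probably because the steam hurries the reaction droplets down the tube. A back-pressure regulator might cancel the effect, so the outlet stays open, tied into a vented receiver behind the fume hood shield.

At roughly 16 mg/min, each replicate needs about twenty minutes of collection, so an afternoon looks ample. Long-term fouling is still an unknown. I'll book an hour per run, and weigh early and late fractions from each to see whether output holds steady.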